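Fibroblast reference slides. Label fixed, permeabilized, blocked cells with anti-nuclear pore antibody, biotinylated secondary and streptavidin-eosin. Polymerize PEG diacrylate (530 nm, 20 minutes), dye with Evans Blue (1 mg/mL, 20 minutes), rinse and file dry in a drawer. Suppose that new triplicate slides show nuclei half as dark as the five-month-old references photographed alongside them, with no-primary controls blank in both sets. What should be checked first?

Let's start with the direction of the difference. The dye is only soaked into the polymer, so we might suspect fading or migration in storage. But fading would make the old slides paler, and ours are darker. Migration would have to double the dye over the nuclei, and in a dry film kept in the dark it has little mobility and no reason to concentrate there. Any loss from the references means we are underestimating the new shortfall.

Could we be comparing damp gel with dry gel? Drying can change appearance, but it mostly thins the film without changing dye per unit area, so a twofold effect is unlikely. Photographing the slides together takes care of the camera, and the blank controls argue against background building up.

So we treat the new run as underperforming and check its reagents and development first, starting with the streptavidin-eosin, which can deteriorate with age or light. We can develop a biotinylated test spot with current and fresh conjugate, confirming the lamp output, monomer freshness and oxygen exclusion as we go. If those spots are strong with the current Evans Blue and rinse, we move upstream to the antibodies and cell preparation.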